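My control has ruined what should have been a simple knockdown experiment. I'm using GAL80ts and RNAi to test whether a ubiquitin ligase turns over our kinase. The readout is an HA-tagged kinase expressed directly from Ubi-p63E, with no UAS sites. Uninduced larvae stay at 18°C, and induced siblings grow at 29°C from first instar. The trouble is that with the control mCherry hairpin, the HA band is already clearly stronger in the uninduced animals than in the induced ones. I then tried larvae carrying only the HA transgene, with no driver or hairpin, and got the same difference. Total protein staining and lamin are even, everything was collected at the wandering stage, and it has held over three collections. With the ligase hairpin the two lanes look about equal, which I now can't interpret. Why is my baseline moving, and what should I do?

Temperature itself is moving your baseline, as your transgene-only larvae show. Although Ubi-p63E is constitutive, proteins expressed directly from it can be more abundant at 18°C than at 25°C, opposite to the usual GAL4/UAS trend. Your drop at 29°C may well be the same effect, though the blot can't tell you whether less kinase is made or it is less stable. Your knockdown may actually have worked, because equal lanes are what you'd see if losing the ligase offset that drop.

1. Rerun your existing 29°C lysates with the ligase and mCherry hairpins side by side, quantifying all three collections against total protein. More HA with the ligase hairpin is the result you want. Use the 18°C pair only to check for leakiness or background differences.

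2. Run qPCR for the tagged transcript and the ligase. Lower transgene RNA at 29°C in controls points to expression, while unchanged RNA points to translation or stability. At 29°C, knockdown should raise the kinase protein without raising its RNA.

3. Test turnover with a cycloheximide chase on dissected tissue from both genotypes at 29°C. Start with 100 µg/ml in Schneider's medium, sampling at 0, 1, 2 and 4 hours, and confirm with a second hairpin.

From now on, compare only animals with identical temperature histories. If constitutive knockdown is viable, drop GAL80ts and grow everything at 25°C. If you need uninduced siblings, GeneSwitch with RU486 works at one temperature, with a drug-fed control hairpin alongside.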